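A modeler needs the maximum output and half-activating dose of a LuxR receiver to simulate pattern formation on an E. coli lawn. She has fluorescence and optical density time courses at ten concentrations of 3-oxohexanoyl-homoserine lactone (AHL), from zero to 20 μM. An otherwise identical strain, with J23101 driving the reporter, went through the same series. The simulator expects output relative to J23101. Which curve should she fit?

Fluorescence accumulates at a rate proportional to cell density times promoter activity. After background subtraction, S = (dF/dt)/OD, averaged over exponential growth, therefore equals kP, where P is promoter activity. Matching the backbone, reporter, ribosome binding site, junction and LuxR cassette lets k cancel between strains.

However, LuxR with AHL can repress J23101 itself. At dose a, its activity becomes P₀[1 − r(a)], so

S_test(a)/S_ref(a) = [P_test(a)/P₀]/[1 − r(a)].

Only P_test(a)/P₀ is wanted. The extra factor can matter at nanomolar doses and reach severalfold near 20 μM. Because it grows with dose, it raises the fitted maximum and can shift the midpoint upward.

Since r(0) = 0, she should fit

RPU(a) = S_test(a)/S_ref(0).

These Relative Promoter Units share one denominator, reported as containing LuxR and solvent only.

The treated reference serves only to estimate r(a) = 1 − S_ref(a)/S_ref(0). Evidence for this repression is limited, so she should confirm that any drop disappears without LuxR and spares a PlacIQ reporter, even if growth looks normal.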